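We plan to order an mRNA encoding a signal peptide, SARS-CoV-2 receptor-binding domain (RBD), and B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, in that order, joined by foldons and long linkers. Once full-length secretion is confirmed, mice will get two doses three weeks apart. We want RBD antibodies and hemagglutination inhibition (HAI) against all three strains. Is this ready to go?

Most people would fear that so long a protein won't be secreted intact, but your check will catch that before any dosing. My concern is that you are counting on each part of a chain to work wherever it sits. A domain fused behind another gives up its free beginning and gains a neighbor, which may affect its folding even when the chain is complete.

Here RBD precedes B HA. In mice, that lowers HAI against B and also H3, so you could discard a useful antigen combination. B HA may need a free N-terminus, although that is untested and the evidence covers one B strain.

Change the order before you buy. Put B HA directly after the signal peptide, then H3, H1 and finally RBD, which raises similar binding IgG at either end. Keep the foldons and long linkers, though they won't protect a downstream B HA. Include a group given the fusion without RBD, and compare HAI against all three strains.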